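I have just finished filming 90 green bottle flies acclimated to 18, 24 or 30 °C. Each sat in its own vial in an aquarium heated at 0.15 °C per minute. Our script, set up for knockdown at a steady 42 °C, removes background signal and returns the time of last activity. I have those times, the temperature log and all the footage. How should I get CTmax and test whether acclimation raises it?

Start by scoring some flies from each acclimation group by eye, without looking at the script's answers. Calculate script time minus observer time and multiply by 0.15 °C per minute. A twenty-minute lag would mean a CTmax 3 °C too high.

Any check you did at 42 °C does not transfer. A script can stop far too early there because it misses twitches, yet run late on a ramp, probably because warming water produces false movement after coma. I would expect overestimation, but that rests on little evidence, and your comparison will tell you.

Next, record dead flies over the entire ramp to obtain a new background threshold. Subtract it from activity summed over 15-second intervals, zero any negatives, and replay endpoints that lie well beyond the collapse in activity. Read CTmax from the temperature log, then test method, acclimation and their interaction in the flies scored both ways. An interaction means that scoring alters your acclimation effect.

Finally, compare total distance and last midline crossing, noting how many flies never cross. Both can reveal acclimation effects that last movement hides.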